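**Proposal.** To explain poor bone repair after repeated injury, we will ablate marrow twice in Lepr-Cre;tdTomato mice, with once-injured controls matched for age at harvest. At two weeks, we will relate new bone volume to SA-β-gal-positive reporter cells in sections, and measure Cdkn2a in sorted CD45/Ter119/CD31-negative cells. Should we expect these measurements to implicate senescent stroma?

**Review.** Ageing between operations would be the usual objection, but your controls are matched for it.

My concern is that cell identity rests on an indelible marker read after extensive remodelling. Such evidence accumulates history, and overreports what is still present. Citrus stems grafted onto infected roots can contain bacterial DNA yet pass on no disease, probably because imported and dead bacteria are detected too.

Likewise, your red cells include former stroma that has turned to fat. Both readouts may well rise as repair worsens, and you would blame stromal senescence for what could be a change of fate.

Expect the staining to lie chiefly in adipocytes after the second injury. Higher Cdkn2a would not identify the stained cells, because the sorted fraction is mixed and has lost most mature adipocytes. Please add perilipin and LepR co-stains, and report abundance and positive fraction separately for adipocytes and perilipin-negative, LepR-positive stroma. Test stromal function directly by colony formation and osteogenesis, and reserve "increased stromal senescence" for a result that includes a higher positive fraction within stroma.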